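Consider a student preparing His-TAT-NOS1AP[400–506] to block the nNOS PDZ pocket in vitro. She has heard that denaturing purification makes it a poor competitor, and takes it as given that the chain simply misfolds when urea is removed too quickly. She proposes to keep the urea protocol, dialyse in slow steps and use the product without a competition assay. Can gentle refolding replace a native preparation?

Slow dialysis is not an established remedy. Lost local structure probably contributes to the roughly thirtyfold weaker competition, but the difference belongs to the whole protocol, and clipping, modification or burial of the terminal motif in oligomers remains possible. A pulldown cannot vouch for recovery, because impaired material still binds fairly well.

The dependable route is native purification with lysozyme lysis. If urea is unavoidable, she should confirm intact mass, make a small native reference, and compare both by competition fluorescence polarization at matched soluble concentrations. She should use the dialysed batch only if it competes comparably.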